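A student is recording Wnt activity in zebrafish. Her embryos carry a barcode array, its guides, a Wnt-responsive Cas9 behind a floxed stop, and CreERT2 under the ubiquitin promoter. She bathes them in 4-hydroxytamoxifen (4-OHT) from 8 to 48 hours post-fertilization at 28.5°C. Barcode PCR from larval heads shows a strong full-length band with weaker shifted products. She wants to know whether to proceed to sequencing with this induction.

**1. What would a hasty diagnosis get wrong?**

It would blame the strong full-length band on too few heat pulses and send the embryos to a thermocycler. That would add handling and heat stress without addressing anything that limits this line.

**2. When does pulse number matter, and does it here?**

It matters when a heat-shock promoter drives CreERT2. Each shock then seems to provide only a brief supply of recombinase, so even a few spaced shocks leave most barcodes unedited. An early shock followed by 16 short pulses in continuous 4-OHT is the remedy there. Her CreERT2 comes from the ubiquitin promoter, so it is made throughout the drug bath, with no gaps for pulsing to fill.

**3. How should she proceed?**

She should keep the ordinary bath and sequence, dividing edited barcodes by all mappable barcodes and reporting the unmappable share separately. Vehicle-treated siblings will reveal any drug-independent editing. Siblings given a Wnt inhibitor throughout induction will show whether the edits depend on the pathway.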